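A microbiologist would naturally assume that methane-producing cultures digest hexadecane equally fast whichever carbon isotope it contains. Yet cultures fed the fully carbon-13-labelled compound can run many weeks late, for unknown reasons. Harvested on the customary date, they may yield too little labelled DNA to identify the organisms responsible.

Similarly, some cancer cell lines seem resistant to an inhibitor of the enzyme MTAP at six days, when a known sensitive line already responds. By twelve days they are highly sensitive, possibly because they could compensate only briefly. In both cases, a date borrowed from something faster turns lateness into apparent inability.

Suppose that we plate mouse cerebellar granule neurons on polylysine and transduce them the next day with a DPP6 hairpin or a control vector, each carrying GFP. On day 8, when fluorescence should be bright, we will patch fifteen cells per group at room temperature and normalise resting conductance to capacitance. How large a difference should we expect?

Here too, a fast process has set the date for measuring a different one. Any response still building on that date will be underestimated. GFP corresponds to the unlabelled culture or the promptly responding cancer line, and conductance to the latecomer. Expect a smaller difference than the hairpin can eventually produce, perhaps small enough to suggest that it is inactive. The size of the shortfall is unknown.

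The right date has to come from knowledge of these neurons. One laboratory's experience is that they are still changing electrically at days 8–10 and settle at about two weeks, when DPP6 knockdown alters conductance much more. Neither same-day controls nor normalisation can recover an effect that has yet to develop. Move the recordings to days 14–18 from plating. Confirm that control cells fire repetitively and that their resting potential and input resistance have stopped trending, then interleave the two groups.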